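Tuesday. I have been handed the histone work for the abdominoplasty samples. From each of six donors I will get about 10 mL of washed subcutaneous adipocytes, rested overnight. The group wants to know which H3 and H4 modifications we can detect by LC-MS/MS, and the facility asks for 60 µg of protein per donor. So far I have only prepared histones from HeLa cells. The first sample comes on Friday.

My habit would be to make nuclei, but what would that buy me? An adipocyte is over 95% fat, so there is probably little cytoplasmic protein, and acid will precipitate most of it anyway. Meanwhile, I could lose half my material or more. Acidifying whole cells should give around 100 µg, whereas going through nuclei could leave me short of 60.

So I will drain the cells, add 0.33 M sulfuric acid and Dounce five strokes at once. There is no established ratio, so I will try 10 mL. The oil comes off afterwards, following 10 minutes at 250 × g. I must keep everything beneath it, pellet included, and rotate that mixture for 2 hours at 4°C. Then I will spin it cold for an hour at 100,000 × g and precipitate the supernatant with 25% TCA.

The gel should look about two-thirds histone, though comigrating proteins can flatter that estimate. Since the method has had little independent testing, I will blot Friday's extract for H3 and H2B beside whole cells, matched by cell equivalents.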